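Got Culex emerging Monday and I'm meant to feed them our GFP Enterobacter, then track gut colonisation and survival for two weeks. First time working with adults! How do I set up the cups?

I'd use roughly 500 ml paper cups with 20 to 25 females each, and keep separate cups for survival and gut sampling. Start with four survival and three sampling cups per treatment, including sucrose-only controls.

1. Before Monday, secure fine mesh over each cup, cut a side port for the aspirator, and plug it with cotton. Aim for 26 to 27 °C, 70 to 80% humidity and a 12:12 light cycle, with cups inside a larger cage under your approved GM containment.

2. Let adults emerge into a cage with sterile 10% sucrose. At three to five days old, aspirate females into cups (males have bushy antennae). Allow a day to recover.

3. Remove sugar for 12 to 16 hours overnight, leaving water.

4. Wash an overnight culture and resuspend in sterile 10% sucrose. An OD600 of about 1 is a reasonable start. Offer it on cotton on the mesh for 24 hours, and plate the suspension to check the dose. Add blue food dye to both treatments.

5. Keep females with blue abdomens, noting how many fed. Set up about a third extra to allow for nonfeeders.

6. Switch to sterile sucrose plus a separate water pad, both changed daily. Count and remove the dead daily, recording escapes as censored.

7. Sample eight to ten females per treatment on days 1, 3, 7 and 14. Chill, surface-sterilise in 70% ethanol, rinse, and dissect in sterile PBS. Homogenise guts individually, plate dilutions on your strain's selective medium, and count fluorescent colonies. Sugar goes to the crop first, so keep that separate from the midgut.

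Dry pads are the easiest way to lose adults, so cover each with a small upturned plastic cup. Keep them wet but not dripping, as mosquitoes get stuck in syrup. If few females turn blue, extend the fast towards 24 hours or lower the density. Practise aspirating and dissecting on spares while your cohort matures.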